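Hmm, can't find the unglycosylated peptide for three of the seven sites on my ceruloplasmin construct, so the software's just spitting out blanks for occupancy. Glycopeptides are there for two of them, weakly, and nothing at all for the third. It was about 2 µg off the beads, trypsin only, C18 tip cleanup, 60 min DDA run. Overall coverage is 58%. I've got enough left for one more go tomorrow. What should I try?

Deglycosylate tomorrow's digest. The two sites with glycopeptides are probably almost fully occupied, leaving little bare peptide to find. The third more likely sits on an awkwardly sized tryptic peptide, so check an in silico digest tonight.

Reduce, alkylate and digest on the beads. If that peptide is too long, add Glu-C to half, or if too short, use chymotrypsin instead for that half. Heat-inactivate, dry, then add PNGase F in oxygen-18 water. Occupied sites gain 2.99 Da, and occupancy is roughly labeled over labeled plus unmodified. Ordinary water works (0.98 Da), but needs a no-PNGase control for background deamidation.

Your coverage also suggests losses, so use a trap column instead of the tip if possible, and add an inclusion list for both forms. If only the converted peptide appears, report occupancy as a lower bound.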